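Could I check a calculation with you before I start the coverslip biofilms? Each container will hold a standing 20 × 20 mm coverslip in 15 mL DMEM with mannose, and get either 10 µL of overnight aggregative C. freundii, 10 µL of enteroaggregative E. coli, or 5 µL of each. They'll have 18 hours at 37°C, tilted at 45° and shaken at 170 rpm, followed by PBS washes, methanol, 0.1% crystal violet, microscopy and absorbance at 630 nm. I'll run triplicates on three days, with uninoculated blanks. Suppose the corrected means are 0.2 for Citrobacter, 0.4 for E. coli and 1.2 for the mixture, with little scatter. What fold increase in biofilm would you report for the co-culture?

Let's start with what we would expect if the two species simply shared the container. Every condition receives 10 µL in total, and the mixture gets half of each single-species dose. Our natural reference is therefore the average of the monocultures, (0.2 + 0.4)/2 = 0.3, and 1.2 divided by 0.3 is 4.

We should ask whether halving an inoculum really halves its contribution, since 18 hours gives either species time to catch up or take over. They still share one volume of medium and one surface, though. If E. coli took over and behaved as it does alone, we would expect about 0.4. Even if each built its full monoculture biofilm without competing, we would reach only 0.6. The mixture is double that, so the enhancement survives either assumption.

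Could mixed clumps just be sinking onto the tilted glass? These are aggregative strains, so that would be a fair concern in a still culture. Here we are shaking at 170 rpm and washing before fixation, which limits settling and removes loose deposits. To explain the excess over 0.3, sediment would have to supply 0.9 absorbance units, three quarters of the signal, after those washes. That is unlikely. Clumps that attach firmly enough to remain are reasonably counted as biofilm, and the microscopy will show how they are arranged.

We would report a fourfold increase in crystal violet-stained biofilm over the mean of the monocultures at the same total inoculum volume. Alongside that, we can give the direct comparisons: threefold over E. coli, the stronger single species, and sixfold over Citrobacter.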